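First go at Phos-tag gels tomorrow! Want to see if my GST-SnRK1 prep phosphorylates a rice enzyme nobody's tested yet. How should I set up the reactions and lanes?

Run a short time course with controls, and check tonight whether your SnRK1 needs activating. Bacterially expressed protein is often weak without its upstream kinase, GRIK/SnAK, so add a little if you have it.

For each 20 µl reaction, use 1 µg substrate and 100 to 200 ng kinase in 25 mM Tris pH 7.5, 10 mM magnesium chloride, 1 mM DTT and 0.5 mM ATP at 30 °C. Stop by heating in EDTA-free sample buffer.

- Load complete reactions at 0, 15 and 60 minutes.
- Include 60-minute controls lacking ATP, SnRK1 or substrate, keeping any GRIK in all three. Add kinase-dead SnRK1 if available.
- Treat one finished reaction with lambda phosphatase before adding sample buffer, which should collapse any shift.
- Run a known protein substrate if you have one, so a negative result means something.

Start with 7.5% acrylamide, 50 µM Phos-tag and 100 µM manganese chloride, and stain with Coomassie. Keep prestained ladder away from your samples, as it distorts lanes. If blotting, soak the gel in transfer buffer with 10 mM EDTA three times for 10 minutes, then once without.

Run half of each sample on an ordinary gel. You're looking for an ATP-dependent slower band on Phos-tag that is absent from the kinase-only lane. If nothing shifts, try 25 and 100 µM Phos-tag or radiolabelled ATP before ruling it out. If it does shift, follow up by comparing your prep with cleaved or His-tagged SnRK1 on both the rice enzyme and a known substrate before calling it a new target. A GST fusion may phosphorylate something the untagged kinase doesn't, which tomorrow's controls wouldn't reveal.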